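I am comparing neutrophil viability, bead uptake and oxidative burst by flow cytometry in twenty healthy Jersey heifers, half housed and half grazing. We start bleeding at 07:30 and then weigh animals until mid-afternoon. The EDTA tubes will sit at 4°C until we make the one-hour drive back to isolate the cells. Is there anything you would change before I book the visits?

Send the blood ahead by courier so that isolation begins by 10:30, three hours after the first draw. Chilled neutrophils still undergo apoptosis, in EDTA or acid citrate dextrose alike. Expect roughly a fifth to be nonviable by six hours and a third or more by twelve. An hour's drive plus 40 minutes for packing, handover and a margin leaves 80 minutes for bleeding, so alternate between groups and batch if necessary. This limit has thin support, so check paired tubes, fresh and at your longest delay, with annexin V and propidium iodide.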